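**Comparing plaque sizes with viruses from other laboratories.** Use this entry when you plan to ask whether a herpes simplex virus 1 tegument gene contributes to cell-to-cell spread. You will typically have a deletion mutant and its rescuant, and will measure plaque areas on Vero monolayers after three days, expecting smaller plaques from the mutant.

1. Keep passage to a minimum, because it adds mutations.
2. Sequence both assay stocks in full. Partners with correct target alleles can still differ by roughly a dozen protein-altering mutations, whose effects extra plaques would merely repeat.
3. Align both to one reference and list unshared variants, since these might change plaque size.
4. Assign the phenotype to the gene only when the backgrounds match or independent, sequenced mutants reproduce it. Until then, report the areas and state that background mutations have not been excluded.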